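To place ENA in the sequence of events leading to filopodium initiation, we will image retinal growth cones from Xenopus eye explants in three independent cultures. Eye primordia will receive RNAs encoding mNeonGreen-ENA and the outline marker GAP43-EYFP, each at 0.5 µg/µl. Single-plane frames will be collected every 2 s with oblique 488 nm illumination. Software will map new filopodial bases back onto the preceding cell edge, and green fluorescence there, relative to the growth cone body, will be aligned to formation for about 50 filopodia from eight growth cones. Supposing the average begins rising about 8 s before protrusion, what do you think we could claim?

I first need to know whose photons are in that green signal. mNeonGreen emits maximally near 517 nm and EYFP near 527 nm, with heavily overlapping spectra, and 488 nm light excites both well. Ordinary filters won't separate them, and no spectral unmixing is described. With equal RNA concentrations, I have no reason to think the marker's contribution is small, especially at the edge, where a membrane protein is prominent. The measured signal is therefore ENA plus GAP43-EYFP, and the outline itself is partly drawn by ENA.

Could membrane alone rise before protrusion? A small fold, thickening or bud not yet recognised by the software could brighten the site over four frames. Oblique illumination also makes brightness sensitive to height. Normalising to the body removes none of these local effects, and they could plausibly match a modest recruitment signal. Normally I would check this against the membrane channel, but here there is no independent one.

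So I could claim only that combined fluorescence rises at future filopodial bases about 8 s before detected protrusion. Early ENA recruitment is plausible, but these images cannot assign either the rise or its timing to ENA. I would replace EYFP with a red marker such as GAP43-RFP, excite it at 561 nm, and check bleed-through in singly labelled cones. Then I would segment on red and align the green-to-red ratio to formation, with mNeonGreen alone as a control. A ratio that still rises early would support ENA accumulating before protrusion, though not that initiation requires it.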